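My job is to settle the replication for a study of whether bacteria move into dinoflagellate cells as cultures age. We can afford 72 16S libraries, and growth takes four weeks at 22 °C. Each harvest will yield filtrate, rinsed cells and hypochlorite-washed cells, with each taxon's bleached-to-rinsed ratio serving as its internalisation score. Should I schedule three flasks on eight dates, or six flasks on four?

Before buying precision, I should ask what the score measures. It treats whatever withstands an outside treatment as the inside population. If the treatment also eats into that population, or the outside pool changes size, the score shifts without anything moving inward. Repetition averages away scatter but leaves such distortions intact.

Here, a symbiont multiplying in the algae could score low throughout, and six flasks would only make me more confident in calling it external. An intracellular bacterium can hold about a third of the reads in rinsed cells yet fewer than 5% following hypochlorite. The suggested explanations are bleach reaching its DNA and a large extracellular stage, but neither is established. With so little evidence, I can't calibrate the loss.

So the score has to go, and the schedule must leave room for imaging. I'll take three flasks on eight dates, since relative abundance can swing more than threefold over a growth curve, and fix cells at every harvest. Rinsed cells against filtrate will identify the associates. Taxon-specific fluorescent probes, checked against an antisense control in confocal stacks of many cells, should then show whether internal signal rises with age. Until that is done, each depleted associate goes into my tables with both percentages and the words "closely associated, location unresolved".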